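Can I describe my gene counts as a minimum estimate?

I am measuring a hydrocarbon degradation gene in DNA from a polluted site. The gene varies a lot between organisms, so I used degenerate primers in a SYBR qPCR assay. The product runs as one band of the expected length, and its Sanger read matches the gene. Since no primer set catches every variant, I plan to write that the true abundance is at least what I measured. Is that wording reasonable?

People usually trust the band and the read and call the count conservative, but both checks can pass when most distinct sequences in the product cannot be identified as the target. Broad primers also amplify unrelated genes, which SYBR counts. Similar lengths share a band, and Sanger sequencing hides individually rare sequences.

Deep-sequence products from high-count, low-count and uncontaminated samples at your site. Find the fraction of reads that are target, and see whether the excess over background survives allowing for it. Until then, write "apparent copies, possibly inflated by non-specific amplification".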